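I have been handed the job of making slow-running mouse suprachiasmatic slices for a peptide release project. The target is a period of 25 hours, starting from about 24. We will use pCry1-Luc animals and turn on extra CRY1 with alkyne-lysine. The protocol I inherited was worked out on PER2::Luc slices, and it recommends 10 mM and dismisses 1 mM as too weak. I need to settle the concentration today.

Normally I would copy the dose, but it was chosen in mice whose PER2, a CRY1 partner, carries a luciferase fusion, and that line appears less responsive to extra CRY1. My slices have native PER2, so I should expect up to twice the slowing, landing nearer 26 hours at 10 mM. The dismissed 1 mM could supply almost the whole hour I need, making it my leading candidate. Since the evidence is limited and the mechanism unproven, I will first try vehicle, 1, 5 and 10 mM in both lines together.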